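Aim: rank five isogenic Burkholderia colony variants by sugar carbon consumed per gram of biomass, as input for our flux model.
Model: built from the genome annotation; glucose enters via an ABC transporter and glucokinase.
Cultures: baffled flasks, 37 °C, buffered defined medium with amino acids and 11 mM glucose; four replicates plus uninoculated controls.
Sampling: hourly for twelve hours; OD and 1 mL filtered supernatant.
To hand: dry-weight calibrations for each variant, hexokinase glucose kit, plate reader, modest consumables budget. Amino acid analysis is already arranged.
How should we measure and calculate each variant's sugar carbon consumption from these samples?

Glucose at 11 mM is about 2 g/L, or 66 mM carbon, enough to support roughly 1 g/L of dry biomass. The hexokinase kit can easily follow its disappearance, and the uninoculated flasks cover evaporation and abiotic loss. The larger uncertainty is how much of the vanished glucose actually enters the cells.

Many Burkholderia oxidize glucose in the periplasm to gluconate and then 2-ketogluconate. With millimolar glucose and good aeration, oxidation can outrun uptake, leaving these acids in the medium, where the kit cannot see them. An annotated transporter and glucokinase do not exclude this route, and the buffer could hide the acidification. If 8 mM glucose disappeared while 4 mM acids accumulated, you would report 48 mM carbon consumed when the true figure was 24. Colony variants can differ in this activity despite their shared background, so the error could reorder the ranking. An endpoint alone is no safeguard, because the acids may be reused at different times.

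Measure glucose, gluconate and 2-ketogluconate in the same filtrates, freezing them as you go. Use the hexokinase kit for glucose, an enzymatic kit for gluconate, and HPLC or a colorimetric assay for 2-ketogluconate, with standards made in your medium. To contain costs, first assay the acids in pooled replicates for each variant at mid-growth and near glucose exhaustion. If they amount to less than your replicate error in glucose loss, glucose alone will do. Otherwise, measure them in every replicate at three or four exponential-phase times, and add the oxidation, secretion and acid uptake reactions to the model.

All three compounds have six carbons, so calculate consumption in mmol carbon per litre as six times the difference between glucose lost and acids accumulated, corrected against the uninoculated controls. Plot this against biomass formed, using each variant's dry-weight calibration, and rank the variants by their mean exponential-phase slope across the four flasks. Multiplying that slope by growth rate gives the model its carbon uptake flux.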